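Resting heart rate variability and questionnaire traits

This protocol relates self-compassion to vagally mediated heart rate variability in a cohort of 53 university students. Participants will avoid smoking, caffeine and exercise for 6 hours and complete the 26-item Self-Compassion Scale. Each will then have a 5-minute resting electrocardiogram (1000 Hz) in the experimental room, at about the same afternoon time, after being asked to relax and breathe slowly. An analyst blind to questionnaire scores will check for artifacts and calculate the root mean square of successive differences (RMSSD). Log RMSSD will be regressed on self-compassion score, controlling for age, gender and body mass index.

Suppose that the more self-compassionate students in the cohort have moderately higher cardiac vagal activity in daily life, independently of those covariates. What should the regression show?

The vagus nerve acts on the sinus node quickly enough to change heart period from one beat to the next, whereas sympathetic effects take several seconds. RMSSD measures these rapid changes, so it mainly reflects vagal modulation. Five clean minutes gives a reasonably stable estimate, and the abstinence period and fixed recording time reduce day-to-day noise.

The request to breathe slowly could matter, since slow breathing enlarges the respiratory swing in heart rate. To erase the relationship, however, it would have to swamp the large differences between individuals or selectively raise RMSSD in the less self-compassionate students. Everyone receives the same instruction, and people with high resting RMSSD generally remain relatively high, so the likely effect is a higher average with some added scatter.

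The regression should therefore show a positive self-compassion coefficient after adjustment for age, gender and body mass index. If the partial correlation is around 0.3, 53 students give roughly a 60% chance of reaching p < 0.05, so expect a modest upward slope with a wide confidence interval.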